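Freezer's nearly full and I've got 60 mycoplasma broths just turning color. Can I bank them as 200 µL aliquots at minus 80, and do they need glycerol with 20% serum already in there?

Yes, 200 µL aliquots at minus 80 are fine, and most mycoplasmas survive well in broth with 20% serum without glycerol. For a bank meant to last years, I'd still add it to about 10% as cheap insurance, but don't delay freezing for it.

- Freeze them today, at the first color change, because viability can fall quickly once the pH shifts further.
- If using glycerol, mix 800 µL of culture with 200 µL of sterile 50% glycerol, then dispense.
- Use small screw-cap tubes with O-rings to limit drying, and freezer-proof labels. Handle one isolate at a time to avoid cross-contamination.
- Keep at least two per isolate, one as an untouched master, ideally in another freezer. Those 120 tubes fit in two standard boxes.
- Put them straight into the back of the freezer, since small volumes warm quickly near the door.

To recover one, thaw it quickly at 37°C and put the whole aliquot into about 2 mL of fresh broth, with a couple of further tenfold dilutions. Freeze a spare from a few isolates and revive those after a week to check the bank.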